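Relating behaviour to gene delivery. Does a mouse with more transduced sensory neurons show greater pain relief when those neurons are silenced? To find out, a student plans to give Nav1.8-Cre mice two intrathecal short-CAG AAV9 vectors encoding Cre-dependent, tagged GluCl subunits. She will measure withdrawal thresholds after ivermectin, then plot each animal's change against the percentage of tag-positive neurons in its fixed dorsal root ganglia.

The correlation needs dependable counts, yet these tags immunostain weakly even when the channels work. Misclassified neurons could hide a real relationship. First compare stained sections with identically imaged uninjected tissue, saving neighbouring sections RNase-free. Keep antibodies if positive neurons separate clearly. Otherwise, use RNAscope with an eGFP probe, counting cells above the negative-control probe's mean plus two standard deviations. Either way, measure leak in injected Cre-negative mice. The probe cannot establish that both subunits are present, so plot behaviour against its count as "percentage positive for tag mRNA".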